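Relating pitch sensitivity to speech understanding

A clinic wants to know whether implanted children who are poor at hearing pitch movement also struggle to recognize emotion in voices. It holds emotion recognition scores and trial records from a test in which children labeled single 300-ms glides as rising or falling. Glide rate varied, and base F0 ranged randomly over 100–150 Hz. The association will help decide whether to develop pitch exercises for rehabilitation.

The usual analysis correlates emotion scores with thresholds fitted to pooled accuracy, but those thresholds mix glide sensitivity with a habit of calling high sounds "rising". Random base frequencies do not remove the habit. Steep falls extend highest and may attract more errors, flattening the curve. A correlation could therefore reflect listening strategy.

Begin by separating the directions. Look for opposite accuracy slopes across base F0 and for falls that worsen with rate. Fit each direction with a Weibull function of log rate and a broad lapse prior, such as 0 ± 30%. Take threshold where z(P_rising) + z(P_falling) reaches 0.77, z being the inverse normal. Stricter criteria are especially unreliable. Report children who never reach it as unmeasurable, since silently dropping them distorts the association.

For new measurements, prefer odd-one-out trials. Present a reference, then its copy and reversal in random order, all spanning one F0 range, and ask which differed. Include rates up to 11 octaves/s, because thresholds near 2.5 are typical. Evidence that the tasks agree at the low criterion is slim, so retest some children before trusting the correlation.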